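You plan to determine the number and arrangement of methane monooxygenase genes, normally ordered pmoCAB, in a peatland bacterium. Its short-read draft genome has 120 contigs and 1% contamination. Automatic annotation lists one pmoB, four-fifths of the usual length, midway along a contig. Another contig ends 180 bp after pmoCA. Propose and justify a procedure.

Model answer: The task requires a total across sequences that may be whole, shortened or cut by assembly. A method that performs well on one form need not respond equally to the others, so its total can be low without any sign of failure. A two-antibody assay calibrated on one protein can, for example, underread a close variant, possibly because capture changes the detection site. The mechanism differs, but both measurements assume equal detection.

Here the gene caller could register the shortened pmoB and omit a fragment following pmoA. We would then wrongly describe a single gene that had left its operon.

Whether this bacterium has a second copy must be tested, but there is a precedent in ANME-1 archaea. Their apparently lone 1.4 kb mcrA can be a truncated duplicate between XerC/XerD-type integrases, while the operon copy persists unannotated where the mcrBG contig stops.

I would therefore inspect the short gene's neighbours, without assuming that the integrase signature carries over. I would search the terminal 180 bp in six frames against full-length PmoB, and align any hit and the short gene to that reference. Shared positions with different flanking DNA would indicate two loci, which I would verify using junction-spanning reads and the assembly graph.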